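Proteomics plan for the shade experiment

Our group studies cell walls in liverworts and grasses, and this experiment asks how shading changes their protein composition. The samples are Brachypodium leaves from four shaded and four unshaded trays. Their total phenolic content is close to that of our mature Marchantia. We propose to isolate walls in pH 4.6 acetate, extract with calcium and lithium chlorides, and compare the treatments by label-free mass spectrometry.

The tissue being ground is Brachypodium leaf, which gives clean extracts under these conditions. Its resemblance to Marchantia in total phenolics does not signal trouble. The liverwort's browning probably reflects phenolics held in its walls and abundant oxidative enzymes, and that is the setting in which TCEP must join DTT and PVPP before homogenization.

We will therefore use the established grass buffer unchanged. Shaded and unshaded leaves will be processed together, salt-extracted and desalted. After the routine gel check, we will compare protein abundances with each tray as one replicate.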